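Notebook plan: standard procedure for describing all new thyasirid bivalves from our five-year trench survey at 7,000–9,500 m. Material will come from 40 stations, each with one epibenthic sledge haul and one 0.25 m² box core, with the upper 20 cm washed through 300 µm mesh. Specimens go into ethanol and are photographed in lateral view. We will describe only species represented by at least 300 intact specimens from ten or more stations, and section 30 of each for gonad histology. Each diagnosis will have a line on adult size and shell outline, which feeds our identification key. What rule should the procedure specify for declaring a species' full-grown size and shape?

Start by separating two ideas that sound alike. An adult animal can reproduce, whereas a full-grown animal has essentially stopped getting bigger. Bivalves commonly keep growing long after they mature, and their outline can change as they do. Histology can therefore show that a 3 mm shell belongs to an adult, but it cannot show that the species never reaches 10 mm.

Would 300 specimens settle the upper limit? They will describe the commonly caught sizes well, and ten stations protect us against mistaking one recent settlement for the whole species. The mesh loses only the tiniest juveniles, so it does no harm here. Ethanol shrinks soft tissue but leaves sound shells the same size, and developed gametes should remain recognisable.

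Now consider where the largest animals might live. The sledge skims the surface, while thyasirids burrow, and bigger ones can generally go deeper. The top 20 cm of a core should include most small species, but all forty cores together cover only ten square metres. Large individuals that are sparse, deeply buried or confined to sulphide-rich patches could escape both gears at every station. Our maximum size would then level off convincingly as specimens accumulated, simply because we kept sampling in the same way.

That matters for the key. Someone who later finds a larger, differently proportioned individual could be led to call it another species.

Specify that full-grown size and shape are not declared from this material. Each diagnosis should give the smallest histologically mature length, the “largest specimen examined”, and the outline over a stated length range. Spread the 30 sections across sizes, including the largest, and never let maximum size or outline alone exclude a species in the key. Missing larger adults is only a risk, but I am confident that maturity cannot establish final size.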